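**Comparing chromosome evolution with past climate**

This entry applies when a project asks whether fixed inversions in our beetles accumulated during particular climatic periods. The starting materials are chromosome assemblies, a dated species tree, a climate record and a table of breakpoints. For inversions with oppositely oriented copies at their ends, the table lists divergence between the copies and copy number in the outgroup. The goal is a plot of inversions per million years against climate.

1. Assign each inversion the interval between its carriers' common ancestor and their split from the nearest noncarriers. This matters most, because copy divergence can push events into much earlier climatic periods.
2. Align both breakpoints with the uninverted arrangement, even when the outgroup has one copy. Tandem duplicates can arise after that split and later be separated by an inversion, mimicking staggered breaks. Two complete genes suggest this history, while shared intergenic DNA and truncated genes support simultaneous origin.
3. Build a gene tree and inspect close noncarriers, because adjacent copies there strongly indicate that duplication came first.
4. Compute T = K/(2r) from corrected noncoding or synonymous divergence K and a per-lineage beetle neutral rate r. Omit transposons, whose histories are separate.
5. Plot T only when it fits the interval and the structure supports staggered breaks. Otherwise plot the interval, or mark T as an approximate maximum if none is available. No general correction factor is established.
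6. Claim a climatic association only if it holds across the intervals. Remember that ancestral polymorphism can make inversions older than their intervals, and continuing gene conversion invalidates the maximum.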